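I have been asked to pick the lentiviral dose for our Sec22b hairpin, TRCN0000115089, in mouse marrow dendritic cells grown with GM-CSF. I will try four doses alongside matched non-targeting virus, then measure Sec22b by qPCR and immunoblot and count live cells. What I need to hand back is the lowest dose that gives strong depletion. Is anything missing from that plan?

I remember that this hairpin nearly wipes out peripheral IRAP and syntaxin 6 staining in these cells. That matters when someone blames poor cross-presentation on failed ER delivery, because losing IRAP impairs it too. My job, though, measures Sec22b itself and assigns no phenotype to any pathway, so storage endosome stains would not alter my answer. I will normalise the transcript to stable reference genes and the protein to a loading control, compare each dose with its non-targeting partner, and choose the lowest one that depletes well and keeps the cells healthy.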